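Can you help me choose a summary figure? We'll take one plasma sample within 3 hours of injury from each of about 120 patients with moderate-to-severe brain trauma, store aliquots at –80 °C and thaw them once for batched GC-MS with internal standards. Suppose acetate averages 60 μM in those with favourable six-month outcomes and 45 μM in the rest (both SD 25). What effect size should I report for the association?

You are comparing a continuous measurement between two outcome groups with equal spread, so the natural summary is the mean difference together with its standardised form. The difference is 15 μM, and dividing by the common SD of 25 μM gives a Cohen's d of 0.60.

Precision depends on how the patients divide. With about 60 in each group, the standard error of the difference is roughly 4.6 μM, giving a 95% confidence interval of about 6–24 μM. An 80-to-40 split would widen that by only about 6%.

In trauma patients sampled this early, it is reasonable to wonder whether a few intoxicated people are driving the means, since ethanol metabolism can raise plasma acetate to several hundred micromolar or more. Your figures argue against that. A single value of 500 μM in a group of 60 would by itself push the SD above 55 μM, so SDs of 25 leave no room for such extremes. Some right skew is likely, but at this sample size the comparison of means will tolerate it.

For a sense of scale, under a normal approximation this effect corresponds to an area under the ROC curve of about 0.66. A randomly chosen patient with a favourable outcome would have higher acetate than one without about two times in three, which is a moderate association with substantial overlap.

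Assuming similar group sizes, report that acetate was 15 μM higher in patients with favourable outcomes (95% CI roughly 6–24 μM), with a Cohen's d of 0.60 (95% CI roughly 0.23–0.97).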